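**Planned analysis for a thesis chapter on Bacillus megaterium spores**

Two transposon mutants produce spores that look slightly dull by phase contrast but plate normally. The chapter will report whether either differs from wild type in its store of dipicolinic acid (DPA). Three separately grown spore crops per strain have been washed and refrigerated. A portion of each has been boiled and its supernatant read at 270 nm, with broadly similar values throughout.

No mutant will be called normal until each crop has been compared with its own unboiled sample and tested with terbium. Proteins, nucleotides and other substances contribute to A270, sometimes enough to disguise an almost total lack of DPA. Consistent replicates offer no protection against this.

1. **Count the spores.** Calibrate OD600 against direct counts for each strain, since duller spores may scatter light differently.

2. **Set up the essential control.** Draw two tubes from every crop, each with roughly 2 × 10^7 spores in 1 ml. Give one an hour of boiling and the other an hour at 37°C, then pellet. Never share controls among crops, whose backgrounds vary.

3. **Find what heating released.** Subtract the unboiled supernatant's A270 from its partner's, and present the originals too. A high starting value that hardly moves suggests interference or escaped DPA.

4. **Identify DPA specifically.** Dilute 10 µl of every supernatant into 115 µl of Tris-buffered saline containing either 800 µM terbium chloride or none. Allow 15 minutes, then measure 545 nm emission under 270 nm excitation. Appreciable terbium signal in unboiled tubes points to leaky or germinating spores.

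5. **Quantify it.** Prepare standards in the identical buffer, avoiding phosphate, which can weaken fluorescence. Using the linear region, multiply the boiled-minus-unboiled concentration by extract volume and divide by spores present. Accept this over A270 once added DPA is shown to be recoverable.

6. **Seek corroboration.** Look for wet heat sensitivity, reduced density in Histodenz and a shallower germination curve. Normal plating does not exclude DPA loss.

7. **Follow up any deficit.** Supply 100 µg/ml DPA during sporulation. Recovery favors a synthesis fault, while no recovery tentatively favors faulty uptake.

The masking background is documented in Clostridium difficile and may not occur here. DPA-less Bacillus subtilis spores usually lyse before purification, so species clearly differ. The current readings leave the answer open in both directions.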